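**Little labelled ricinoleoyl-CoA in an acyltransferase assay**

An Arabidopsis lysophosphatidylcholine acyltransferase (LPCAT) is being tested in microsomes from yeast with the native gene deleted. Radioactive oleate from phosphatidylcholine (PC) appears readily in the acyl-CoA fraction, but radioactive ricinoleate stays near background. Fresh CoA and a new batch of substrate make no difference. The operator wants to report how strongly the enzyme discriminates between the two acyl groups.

**Likely cause**

The missing product is probably in the chloroform phase as free ricinoleic acid. The yeast's thioesterases split ricinoleoyl-CoA around five times more rapidly than oleoyl-CoA when bovine serum albumin (BSA) is absent. BSA preserves oleoyl-CoA but scarcely affects the loss of ricinoleoyl-CoA, and extra unlabelled oleoyl-CoA is no cure. Plant LPCATs typically remove ricinoleate three to six times faster than oleate, so the apparent preference may be backwards.

**Remedy**

1. Check how well each acyl-CoA survives with empty-vector microsomes at the assay's BSA concentration.
2. Apply 9 nmol labelled PC to freeze-dried microsomes (about 40 µg protein). Supply 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer at pH 7.2. Allow one hour at 30 °C, with empty-vector reactions in parallel.
3. Extract using acetic acid and chloroform/methanol. Save both layers and the BSA precipitate, since it carries most of the acyl-CoA.
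4. Run the chloroform layer on a thin-layer plate and count each free fatty acid. This recovers nearly all the ricinoleate signal.
5. Give the aqueous layer and precipitate three chloroform washes. Saponify, acidify and extract, then separate and count the fatty acids.
6. Work out each group's transfer as (acyl-CoA dpm + free acid dpm − empty-vector dpm in both pools) / specific radioactivity. Base selectivity on these totals.

**Confirmation**

Include a tube with dithionitrobenzoic acid in excess over free thiols, including the added CoA. This scavenger should leave only traces of both products. Continued release points to a phospholipase. A tube without added CoA is no substitute, because thioesterases free enough from oleoyl-CoA to sustain roughly half the release.

**Cautions**

These checks support a ricinoleoyl-CoA intermediate only indirectly. Test stability afresh for other hosts, purified enzymes or other unusual fatty acids. If you need the intact ester, count only surviving acyl-CoA as yield, and pilot a separate chemical or acyl-CoA synthetase conversion of the recovered acid.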